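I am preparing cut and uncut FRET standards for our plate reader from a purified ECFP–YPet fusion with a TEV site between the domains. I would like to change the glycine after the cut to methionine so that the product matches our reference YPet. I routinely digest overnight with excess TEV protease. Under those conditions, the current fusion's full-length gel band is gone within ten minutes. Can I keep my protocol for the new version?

Yes, make the substitution and digest as usual. Methionine at this position becomes a problem when cleavage is already slow, as it can be inside cells when a site abuts a folded domain. Much of that substrate survives overnight even with glycine, and the remedy there is to keep glycine and add a charged spacer after the site.

Your fusion is consumed within ten minutes, so an overnight incubation provides about a hundred times the time it needs. Even a tenfold slowdown would let the reaction finish in around two hours. The in vitro tolerance of methionine is the relevant guide here, and you have no reason to add a spacer.

Purify the variant and use your normal buffer, temperature and enzyme excess. Incubate a matched sample without protease as the uncut standard. The next day, confirm on a gel that the full-length band has disappeared, as you would for any new substrate. Then read both standards at equal concentration, correcting for bleed-through and direct acceptor excitation. The digested sample should have a FRET efficiency near zero.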